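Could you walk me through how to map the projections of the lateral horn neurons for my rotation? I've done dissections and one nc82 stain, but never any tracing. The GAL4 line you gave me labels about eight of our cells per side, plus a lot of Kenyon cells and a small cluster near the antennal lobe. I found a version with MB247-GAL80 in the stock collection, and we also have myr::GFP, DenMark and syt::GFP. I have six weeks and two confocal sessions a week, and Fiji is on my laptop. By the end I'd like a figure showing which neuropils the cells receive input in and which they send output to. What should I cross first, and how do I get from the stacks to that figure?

Cross the MB247-GAL80 version to DenMark with syt::GFP first, and separately to myr::GFP, since the two GFPs would be indistinguishable together. If DenMark and syt::GFP are separate stocks, cross each individually.

1. In weeks 1 and 2, set crosses at 25C, including the original GAL4 with myr::GFP to check that GAL80 spares your eight cells and silences the Kenyon cells, since whole groups can escape. Practise tracing in Fiji's SNT plugin.
2. In week 3, dissect ten brains per genotype at three to five days old. Stain with chicken anti-GFP (1:1000), rabbit anti-DsRed for DenMark (1:500) and nc82 (1:30).
3. In weeks 3 and 4, image whole brains at 20x with 1 µm steps, then arbors at 40x or 63x with 0.5 µm steps, scanning channels sequentially.
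4. In week 5, list each brain's labelled somata and trace myr::GFP from them. Account first for any remaining Kenyon cells (calyx, peduncle and lobes) and the antennal lobe cluster, which may also reach the lateral horn. Provisionally assign the rest to your cells, leaving inseparable overlaps unassigned. Register the nc82 channel to JRC2018 with CMTK and overlay neuropil labels, or outline neuropils by hand if registration stalls.
5. In week 6, score DenMark (putative input) and syt::GFP (output) per neuropil in at least five brains. Show the overall anatomy, a magenta and green marker overlay, and a summary schematic.

Both markers can spill over when strongly expressed, so score enrichment and compare with matching FlyWire neurons. Expect to map the eight cells as a group. Separating them needs MultiColor FlpOut, so request those flies now if you want that.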